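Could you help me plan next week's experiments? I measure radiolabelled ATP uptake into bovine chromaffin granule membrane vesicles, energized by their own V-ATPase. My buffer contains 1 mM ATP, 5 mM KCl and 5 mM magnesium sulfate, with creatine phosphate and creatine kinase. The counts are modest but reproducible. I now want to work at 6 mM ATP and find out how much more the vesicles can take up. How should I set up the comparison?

Most people would raise ATP and keep the buffer. That risks underestimating uptake, because the chloride optimum climbs with ATP. Your 5 mM chloride suits 1 mM ATP, but at 6 mM the peak probably lies around 10 to 20 mM.

First, replace magnesium sulfate with magnesium acetate, since about 3 mM sulfate or phosphate halves uptake. Keep your regenerating system, because the phosphoenolpyruvate used with pyruvate kinase is strongly inhibitory.

Then, at both ATP concentrations, test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM total chloride, balancing with potassium gluconate. Subtract a matched bafilomycin blank at every point. Compare uptake at the two peaks, and report the chloride concentration with each value. Record magnesium too, as its part in the shift is unresolved.

Expect uptake to collapse at high chloride. Check with oxonol V before blaming the pump, because most of the membrane potential should survive. Nigericin will not rescue those tubes, so lower their chloride. Whenever you change ATP again, retune chloride with it.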